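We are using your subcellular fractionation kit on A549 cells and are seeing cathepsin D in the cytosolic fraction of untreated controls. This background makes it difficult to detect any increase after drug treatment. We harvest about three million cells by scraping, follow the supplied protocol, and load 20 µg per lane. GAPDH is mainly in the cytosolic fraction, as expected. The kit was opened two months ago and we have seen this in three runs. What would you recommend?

The likeliest cause is lysosome damage during harvesting or extraction, and I would change the scraping first. Scraping tears well-attached cells such as A549, and cathepsin D escapes readily from damaged lysosomes. Trypsinise briefly, quench with medium, spin at 300 g for five minutes and wash gently in cold PBS. Use fresh cells, because freezing the pellet ruptures lysosomes.

The next possibility is that the cytosol extraction is too harsh for these cells. GAPDH shows that cytosol was released, but not that organelles stayed intact. Count the cells, keep the buffer volume per cell constant, and avoid vortexing. If the buffer is detergent-based, try half and a quarter of the stated incubation time, or dilute it in an isotonic buffer. If the protocol uses homogenisation, reduce the strokes.

Intact lysosomes may also be carrying over. Leave some liquid above the pellet, then respin the supernatant at about 16,000 to 20,000 g for 15 minutes at 4 °C. Kit age is unlikely to matter if it has been stored as directed.

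You can separate these causes in one experiment by comparing scraped and trypsinised cells at standard and shortened extraction times, respinning half of each sample. Blot for cathepsin D, GAPDH and LAMP1. Cathepsin D that disappears with LAMP1 on respinning indicates carryover, whereas mature cathepsin D (about 30 to 34 kDa) that stays soluble indicates leakage. Include 1 mM LLOMe for 30 to 60 minutes as a positive control, and load equal cell equivalents beside a total lysate, since 20 µg of cytosol can make a small leak look substantial.

If the background persists, extract directly on the plate with digitonin in isotonic buffer. Titrate from 10 to 50 µg/mL for 10 minutes on ice, and choose the lowest concentration that releases most of the GAPDH. Galectin-3 puncta staining is a good independent test of whether your drug damages lysosomes, and it needs no fractionation.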